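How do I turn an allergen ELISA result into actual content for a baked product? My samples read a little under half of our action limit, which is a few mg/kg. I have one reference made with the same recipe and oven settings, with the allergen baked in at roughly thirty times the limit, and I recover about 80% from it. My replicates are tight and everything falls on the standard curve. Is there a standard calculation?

The usual calculation is reading divided by 0.80, but it assumes that recovery stays the same at trace levels. It can fall by about half, leaving your answer about twofold low despite tight replicates. The evidence is limited, mainly to egg in cookies, so measure it in your product.

Your reading divided by the limit is the recovery below which you fail. Yours is just under 50%, and such recovery is plausible, so hold the product.

Bake a blank and references at 0.5, 1, 2 and 5 times the limit, adding a diluted premix beforehand. Calculate true contents as target protein added over finished mass. Extract each repeatedly with your samples, and use one factor only where recovery is flat. Otherwise, content = c1 + (y − y1)(c2 − c1)/(y2 − y1), where y is your reading and the bracketing references have readings y1 and y2 and contents c1 and c2. Don't extrapolate below the lowest.

Check against an independently made reference at the limit, releasing only samples that read below it by more than the measurement uncertainty.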